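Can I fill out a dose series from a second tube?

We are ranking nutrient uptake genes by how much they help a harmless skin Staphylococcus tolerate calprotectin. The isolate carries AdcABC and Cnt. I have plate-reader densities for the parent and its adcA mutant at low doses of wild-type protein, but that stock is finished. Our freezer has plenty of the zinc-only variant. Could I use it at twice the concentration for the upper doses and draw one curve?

Your isolate carries Cnt, so matching zinc capacity will not make those proteins equivalent. The variant leaves manganese and iron available, which seems to obstruct zinc delivery by Cnt's metallophore. Your mutant could then lag at the upper doses simply because you switched proteins. Get more wild-type protein and base the ranking on that series. At each dose, report 1 − R(mutant)/R(parent), where R is treated over untreated density after blank subtraction. Plot any variant data separately, as another metal environment. Evidence for this effect is narrow, and overlapping series would show whether your isolate has it.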